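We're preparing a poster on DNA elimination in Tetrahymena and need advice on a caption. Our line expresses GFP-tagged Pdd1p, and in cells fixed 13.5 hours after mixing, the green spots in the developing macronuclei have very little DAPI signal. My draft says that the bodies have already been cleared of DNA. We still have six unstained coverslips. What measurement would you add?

Hold that caption, because the bodies are probably rich in DNA. Although faint with DAPI, they stain strongly with anti-DNA antibody. Apply a sequence-independent double-stranded DNA antibody to your coverslips, including a DNase control. Define bodies by GFP, subtract background, and divide body intensity by nucleoplasm intensity. Expect values above 1 for the antibody and below 1 for DAPI. Corroborate this by in situ hybridization for an eliminated repeat, immunostaining Pdd1p afterward. Switching dyes may preserve the bias, whose cause is unknown. Existing evidence is qualitative, so describe your result as relative staining.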